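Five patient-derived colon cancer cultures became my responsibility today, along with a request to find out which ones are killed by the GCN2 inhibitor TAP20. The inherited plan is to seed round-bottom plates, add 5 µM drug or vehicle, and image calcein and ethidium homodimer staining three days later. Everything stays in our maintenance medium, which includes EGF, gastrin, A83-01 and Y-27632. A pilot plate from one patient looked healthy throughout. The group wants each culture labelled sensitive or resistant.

I cannot interpret that pilot yet. We add Y-27632 to stop cells dying, and death is my readout. It can erase the core killing caused by GCN2 inhibition, and more plates in the same medium would merely reproduce the bias. I will log the pilot as “no killing detected in the presence of Y-27632; sensitivity undetermined.”

Support for this masking is limited and labs have had mixed results, so I need to test it in our own cultures.

First, I will allow about three days for compaction, then wash the spheres, noting the timing because the necessary washout is unknown. The medium can stay rich, since a tight sphere creates its own internal shortage.

The essential change is four arms per patient: vehicle and TAP20, each with Y-27632 restored or omitted. Vehicle spheres must tolerate the omission and remain similarly large and compact.

I also need everyone's TP53 status and a wild-type spheroid line known to respond. Cultures lacking functional TP53 may survive however well I wash.

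At 72 hours I will outline cores and rims and compute integrated density − (object area × mean background) in the ethidium channel. Each drug arm gets compared with its own vehicle. If the drug kills only where Y-27632 is missing, that is masking. Cleaved PARP staining will tell me whether those cores are apoptotic.

For persistent negatives, I will starve cells and see whether TAP20 blocks the rise in ATF4. Low glutamine is tempting as a killing control, but reports point to both death and protection. If I explore it, I need starved vehicle wells and knockdown confirmation.

Finally, I will track growth separately. GCN2 can aid proliferation independently of ATF4, and compounds differ here, so any slowing also needs checking by knockdown.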